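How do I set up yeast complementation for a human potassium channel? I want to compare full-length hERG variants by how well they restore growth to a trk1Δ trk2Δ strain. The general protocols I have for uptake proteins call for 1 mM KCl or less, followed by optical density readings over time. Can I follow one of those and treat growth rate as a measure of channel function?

Not at that concentration. Normal hERG does not rescue below 2 mM KCl, so those protocols make it look dead. It does support growth at 5 and 10 mM, where cells with empty vector grow barely or not at all. The evidence is limited to one strain, and labs do not all get the same result, so begin by testing your strain in your medium.

1. Culture normal hERG and empty-vector transformants in 100 mM KCl, then remove leftover potassium with thorough washes in pure water.
2. Prepare inducing medium buffered at pH 6.0 with 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 or 100 mM KCl. Seed both cultures side by side, in replicate, at an OD450 of 0.05.
3. Track growth for four to five days at room temperature.
4. Look at 100 mM first. The rates should be about equal, which tells you the cells are healthy but cannot demonstrate rescue.
5. Among concentrations where vector is flat, pick the one with hERG's biggest reproducible advantage. If nothing grows, add potassium, and if both grow, reduce it. Treat 5 and 10 mM as working values, as neither is known to be best.
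6. Verify that a nonconducting mutant gives no rescue there. Its expression and surface level should resemble normal hERG's. Growth alone doesn't prove that potassium crosses the pore, because overexpressing a membrane protein might boost other uptake routes.

Ordinary yeast is no help in choosing, since its transporters can live off trace potassium.

The quoted concentrations are for a codon-optimised, C-terminally tagged, high-copy construct in liquid. Repeat the series if you change construct, move to agar or incubate warmer. For patient variants, first see whether alleles of known function behave as expected.

When normal hERG consistently beats both negative controls, score your variants against all three at that concentration. If it never does, check expression and pick a different functional assay.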